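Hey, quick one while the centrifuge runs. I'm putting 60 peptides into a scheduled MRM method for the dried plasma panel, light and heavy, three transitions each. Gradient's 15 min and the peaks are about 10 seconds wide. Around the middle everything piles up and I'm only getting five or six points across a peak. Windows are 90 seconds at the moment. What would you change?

I'd narrow the windows to about 45 seconds and set the cycle time to 1 second or just under. Five or six points across a 10 second peak means you're cycling at nearly 2 seconds, and you want at least ten points.

1. Check retention times across recent runs first. A 45 second window is comfortable if drift stays within about 10 seconds either way, and it should roughly halve the overlap. Center the windows using a real dried plasma digest, and leave more room for early eluters.

2. Make sure the cycle actually shortens. If the method uses a fixed target cycle time, narrower windows only buy longer dwell, so change that setting too. With fixed dwell, try 5 to 10 ms. For example, 15 overlapping peptides give 90 transitions, which take 0.9 seconds at 7 ms dwell plus a 3 ms pause.

3. If it's still crowded, drop to two transitions for both light and heavy on the strong, clean peptides. That cuts their load by a third and keeps a qualifier. Keep three for weak or interference-prone ones, and give those more dwell if the software allows.

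4. If that isn't enough, flatten the gradient through the busy middle and steepen the empty ends. This comes later because you'll need to remeasure retention times.

Before injecting, look at Skyline's scheduling plot or your vendor's equivalent for 30, 45 and 60 second windows, and aim for fewer than about 100 concurrent transitions. Then run five injections of pooled digest, checking for ten or more points per peak, no clipped peaks and light-to-heavy ratio CVs below about 10 to 15%.

If drift forces you to keep wide windows, use on-the-fly retention time correction if your instrument has it, or split the panel over two injections, keeping each light and heavy pair together.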